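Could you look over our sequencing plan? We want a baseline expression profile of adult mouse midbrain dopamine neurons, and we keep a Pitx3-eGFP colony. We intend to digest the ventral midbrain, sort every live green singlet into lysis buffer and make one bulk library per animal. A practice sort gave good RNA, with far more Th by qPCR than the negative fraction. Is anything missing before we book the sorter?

Yes, you need a second marker and a tissue count. Pitx3-eGFP also labels neurons low in dopamine transporter (Dat, Slc6a3), roughly half of them non-dopaminergic. They can grow from about a tenth of labelled cells in tissue to over half after sorting, so a quarter of your pool might lack dopamine machinery. Your Th qPCR would still look excellent.

1. Count GFP, TH and Slc6a3 overlap in age-matched sections throughout the midbrain, including the midline.
2. Cross in a Dat-Cre-driven red reporter and collect live, nucleated singlets carrying both colours. Report that this omits Th-positive, Dat-low subtypes.
3. Score Th and Slc6a3 cell by cell in a sorted aliquot. Watch for Th-negative cells with Nxph4 and Slc17a6, or Gad2 and Slc32a1.
4. Compare each group's sorted fraction s with its tissue fraction t, using [s/(1−s)]/[t/(1−t)]. Values far from one reveal uneven recovery. Evidence on its size is thin, so rely on your own counts.

If the cross is impossible, index-sort and sequence single cells, then sum counts per animal from clusters co-expressing Th, Slc18a2 and Slc6a3.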